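Yeast extract contains traces of benzoate-like compounds. Together with leaky expression, these probably explain why a plasmid for importing benzoate and joining it to coenzyme A can defeat cloning without any inducer: the cell's coenzyme slowly becomes trapped.

A plant receptor engineered to answer a new chemical shows a related weakness. Given enough of its former hormone, it still recruits its partner, probably through lingering affinity. Time in one case, and concentration in the other, seem to make a small remainder count.

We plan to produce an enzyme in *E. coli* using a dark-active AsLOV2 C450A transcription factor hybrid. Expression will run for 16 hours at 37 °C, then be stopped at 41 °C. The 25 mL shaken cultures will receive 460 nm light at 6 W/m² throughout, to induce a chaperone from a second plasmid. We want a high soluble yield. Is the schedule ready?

Production depends on a desensitised component ignoring its original signal, although reduced sensitivity can be overcome by long exposure. Blue light is this protein's former hormone, and, as with the plasmid, it has hours to act. Yield will be poor, and folding may be blamed for a failure of transcription.

Sixteen hours of this light turns C450A hybrids off, even with shaking, although brief room light matters little. Express the chaperone from a chemically induced promoter and keep the production phase dark. Before scaling up, compare small lit and dark cultures at a measured 37 °C, with insert-free controls. Only the hybrid should need darkness for high expression.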